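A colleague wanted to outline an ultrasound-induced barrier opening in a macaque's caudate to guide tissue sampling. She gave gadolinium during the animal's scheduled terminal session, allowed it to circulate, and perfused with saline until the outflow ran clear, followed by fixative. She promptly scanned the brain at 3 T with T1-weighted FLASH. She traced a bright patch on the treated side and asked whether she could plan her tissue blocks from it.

Most people would simply trace the FLASH enhancement against the untreated side, and that is appropriate here.

The approach becomes unreliable in a living animal, where circulating gadolinium lights up vessels that can be counted as leakage. That situation calls for T1-weighted 3D variable-flip-angle turbo spin echo (T1-SPACE, TR about 700 ms, TE about 6.4 ms), which suppresses flowing blood. Experience with it differs among labs, so it needs a local check against gradient echo.

This brain, however, was flushed before imaging. The contrast-laden blood has been removed, and there is no flow to suppress. FLASH already supplies a fairly even background, so she has no reason to change sequences.

She should register the volume to the animal's anatomical scan, follow the full beam path for additional patches, and look particularly at the putamen. After confirming in three planes that the patch lies in brain tissue and has no match in the opposite caudate, she can cut her blocks as intended. The outline locates retained contrast, although it does not measure permeability.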